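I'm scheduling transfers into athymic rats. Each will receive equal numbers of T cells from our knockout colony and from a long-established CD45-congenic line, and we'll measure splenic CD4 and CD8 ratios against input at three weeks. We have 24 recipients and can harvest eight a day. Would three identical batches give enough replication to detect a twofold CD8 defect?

Before counting animals, look at what defines no effect. Testing against input assumes that a separately maintained line equals yours in everything but the gene. Old stocks carry unlisted properties, and replication only measures them more precisely. Certain Bacillus production strains, for instance, harbour leftover vector DNA and can test positive for a plasmid they never received.

Your congenic line could likewise supply the signal you're seeking. In CD45.2 Rag1−/− mice, wild-type CD45.1 CD8 cells can gain two- to tenfold on wild-type CD45.2 cells, although CD4 and B cells stay balanced. The cause is unknown, so in rats this is only a suspicion, and the direction could differ.

Plan each batch as four knockout mixtures and four made with wild-type littermates, sharing competitor cells, sex, dose and harvest day. An even CD4 ratio can't replace those animals. Compare the groups' log2 changes from input, treating batch as a block, and use the first batch's scatter to judge whether twelve per group will suffice.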